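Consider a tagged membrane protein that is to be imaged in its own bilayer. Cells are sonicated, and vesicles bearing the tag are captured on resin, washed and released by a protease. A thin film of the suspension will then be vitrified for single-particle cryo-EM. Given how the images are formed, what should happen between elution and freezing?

An image projects everything in the ice. Leftover proteins, protease and fragments therefore probably add background, even when individually invisible. Washing cannot remove protease added afterwards, and a centrifugal filter enriches everything above its cutoff. What distinguishes these species from vesicles is their smaller size: they enter porous beads that exclude vesicles. It follows that you should run the eluate through a size-exclusion column, such as Superose 6, then concentrate and freeze the void peak. Contrast can improve greatly although the vesicles remain unfractionated. Evidence is limited, so compare against unprocessed eluate at matched vesicle concentration and ice thickness.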